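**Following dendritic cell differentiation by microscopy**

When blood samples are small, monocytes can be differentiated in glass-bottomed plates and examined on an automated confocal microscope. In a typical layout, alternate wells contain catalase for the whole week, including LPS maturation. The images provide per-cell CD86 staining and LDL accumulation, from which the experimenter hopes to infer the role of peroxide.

Measure oxidants in both cells and medium, then test whether an intracellular antioxidant reverses the phenotype. Prolonged scavenging can leave cells with a higher oxidant signal, apparently by stimulating production.

Image CellROX at fixed settings, subtract each condition's unstained background, and compare medians within donors. Assay the same wells' supernatants with Amplex UltraRed and peroxidase. Repeat both conditions with vehicle or MitoQ, titrated from 20 nM to dim cells without killing them. Reversal implicates oxidant excess, whereas imitation suggests loss. Evidence remains sparse, so confirm the direction in your plates.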